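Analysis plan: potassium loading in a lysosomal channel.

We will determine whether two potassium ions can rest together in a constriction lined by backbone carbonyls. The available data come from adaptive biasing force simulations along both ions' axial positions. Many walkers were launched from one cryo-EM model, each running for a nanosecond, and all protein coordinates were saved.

Flattening the ion coordinates leaves slow torsions unequilibrated. Even an outward-facing side chain can reposition its coordinating carbonyl, so pooling short walkers could conceal a bound state.

We will therefore inspect every lining residue's torsions, walker by walker, for rare or loading-dependent flips. For each rotamer of a flagged residue, we will recompute the ion surface under one dihedral restraint shared by all walkers. These surfaces will be reported separately, with unrelated zeros. We will then calculate torsional free energies at fixed loadings of zero, one and two ions, checking that each loading favors the rotamer that stabilizes it.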